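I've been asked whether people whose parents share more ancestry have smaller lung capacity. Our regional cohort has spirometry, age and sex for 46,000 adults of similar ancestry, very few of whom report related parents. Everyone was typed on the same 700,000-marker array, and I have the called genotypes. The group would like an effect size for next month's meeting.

A quick regression on F_UNI would probably understate the loss. The responsible recessives seem mostly rare, so chance homozygosity at common SNPs acts as measurement error. Long runs of homozygosity do capture rare variants, because both copies descend from one ancestor. Calling their genome fraction F_ROH, I expect β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI). Twice the variance would cost me half the slope, and outbred cohorts like ours suffer most.

So I'll use F_ROH. I'll keep autosomal SNPs with minor allele frequency of at least 5%, drop SNPs and people missing over 3%, and give PLINK the unpruned, unimputed calls:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

Each person's total kilobases divided by 3,000,000 gives F_ROH. I'll regress lung capacity on that, age, sex and ten principal components, then multiply the slope by 0.0625 for children of first cousins. The interval may well be wide.

Not every lab finds this advantage, so before presenting I'll put both estimators in one model and see which keeps the effect.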